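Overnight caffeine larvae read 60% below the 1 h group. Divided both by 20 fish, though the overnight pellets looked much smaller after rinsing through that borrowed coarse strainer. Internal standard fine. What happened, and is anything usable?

Most likely you lost larvae through the strainer, then divided by fish that were no longer there. Eight larvae counted as twenty would give exactly a 60% drop, and the smaller pellets point the same way. A good internal standard doesn't help, because it only tracks what happens after you add it.

The quickest check is to measure protein in any leftover homogenate or extraction pellets from both groups. Dissolve solvent pellets in 0.1 M NaOH with 1% SDS, warming as needed, and run a BCA assay. Process a few counted pools of the same age identically to get protein per larva. If the overnight tubes hold about 40% as much protein and the caffeine per mg evens out, missing fish explain it.

If a gap remains, the next suspect is washout, since caffeine leaves larvae readily and a struggle with the strainer would lengthen the rinse. Overnight toxicity could also have left dead or fragile fish that broke up on the mesh, particularly at a high dose. A real decline is possible too, since by 6 to 7 dpf larvae have working livers and kidneys, and levels can fall even while they sit in drug. That varies between compounds and labs, and I wouldn't argue for it from this run.

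The caffeine amounts per tube are still valid. The 1 h values per fish are usable if you're confident all twenty reached the tube, which is doubtful if they went through the same strainer. The overnight values per fish aren't usable, and I wouldn't correct them by eye from pellet size. Protein-normalised values would do as preliminary data. If nothing was kept, you can only say that caffeine was present.

For the repeat, use a 100 µm cell strainer and three quick, cold rinses with identical timing. Check heartbeats first, then count the larvae into the tube after rinsing, using a phone photo of them in a drop as your record. Stagger dosing so both groups are collected together at the same age, and save bath samples to confirm equal exposure. If the drop persists, add 3 and 8 h samples and look for paraxanthine before calling it metabolism.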